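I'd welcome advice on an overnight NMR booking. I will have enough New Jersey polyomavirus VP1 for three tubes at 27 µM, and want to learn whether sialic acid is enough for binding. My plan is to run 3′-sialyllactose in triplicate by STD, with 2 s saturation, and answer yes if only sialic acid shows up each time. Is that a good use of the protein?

Replicates would mislead you. This VP1 gives only sialic acid signals, yet galactose contributes almost a third of the contact area, and binding of sialic acid's methyl glycoside is undetectable at 2 mM.

Give tube one 2 mM 2-O-methyl-α-Neu5Ac, record it, then add 3′-sialyllactose as your positive control. Give tube two both 3′- and 6′-sialyllactose, each at 1 mM, and read their separate equatorial H3 peaks. Save tube three for the silent isomer alone, in case of competition. Report negatives with their concentrations, and leave α2,3-linked galactose in your proposed ligand.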